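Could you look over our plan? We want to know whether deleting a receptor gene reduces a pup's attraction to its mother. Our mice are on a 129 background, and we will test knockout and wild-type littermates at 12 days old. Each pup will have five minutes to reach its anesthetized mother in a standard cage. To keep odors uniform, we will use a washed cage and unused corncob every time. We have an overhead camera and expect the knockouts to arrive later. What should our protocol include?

The unused corncob is what catches my eye. Experience with 13-day-old C57BL/6J pups is that most freeze on entirely clean bedding instead of going to their mother, for unknown reasons. If your wild types do that, you will have little room to detect a deficit, and motionless knockouts could be misread as uninterested.

About nine in ten normally reared C57BL/6J pups approach when soiled home bedding is mixed in. That applies to five-minute trials on corncob at about 600 lux with a urethane-anesthetized mother. The recipe is workable, but its advantage isn't established by direct comparison. Your strain and age differ, so start with a check.

1. Save enough bedding from each litter's own cage, taken from the same location and the same number of days after cage change.
2. For each mixed-floor trial, combine 30 cc with 100 cc of clean corncob and spread it evenly.
3. In one session, randomly assign 12-day-old wild-type littermates from several litters to mixed or clean bedding.
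4. Lay the mother in a consistent position, start each pup alone at one end, and film for five minutes. Keep her and the waiting pups warm.
5. Clean and dry the cage between pups, and replace the bedding.
6. Mark zones along her belly and back. Score entry into either, latency, time in the zones and mean distance to the nearer one. Score immobility separately.
7. Keep the mixture if it reduces freezing, or omit it if pups approach well on both floors. If they freeze on both, rework the bedding before extending the trial.

Then test both genotypes on the chosen floor, retaining non-arrivals as censored observations and accounting for litter. Do the bedding check before committing your knockouts, and interpret any slower approach only alongside their immobility scores.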